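A root nodule that ought to take up a stain sometimes stays pale. Its bacteria were tagged with a supposedly stable plasmid, but some wild strains lose it when grown without antibiotic. As untagged descendants accumulate, a successful coloniser starts to look like a failure.

Even chromosomal marks can fade from a population. When bacteria carry an enzyme that mutates DNA wherever a chosen protein binds, the marked fraction can rise and then recede, probably because some mutations slow growth. In each case, the passing generations alter the proportion being counted.

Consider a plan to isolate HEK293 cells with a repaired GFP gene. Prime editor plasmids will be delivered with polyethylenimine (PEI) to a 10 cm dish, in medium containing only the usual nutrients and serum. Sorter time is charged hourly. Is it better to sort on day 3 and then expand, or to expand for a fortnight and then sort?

The fortnight offers the same opening as unselected growth in those bacteria, with green cells as the marked minority. They cannot drop their edit like a plasmid, and the repair needn't slow them. Their handicap is probably the large dose of PEI and DNA that got them edited. Waiting would therefore mean paying to search for rarer cells.

Sort on day 3, because the unselected edited fraction can be expected to fall after about 72 hours. Once the cells recover, mix positives and negatives 1:1 for twelve days, when a steady ratio would show that the edit carries no detectable cost. If bulk expansion is essential, choose a milder reagent by its late yield, or integrate a puromycin-selectable editor. Use CAG rather than CMV to drive it, and if editing is low after a week of selection, examine editor expression before redesigning the guide.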